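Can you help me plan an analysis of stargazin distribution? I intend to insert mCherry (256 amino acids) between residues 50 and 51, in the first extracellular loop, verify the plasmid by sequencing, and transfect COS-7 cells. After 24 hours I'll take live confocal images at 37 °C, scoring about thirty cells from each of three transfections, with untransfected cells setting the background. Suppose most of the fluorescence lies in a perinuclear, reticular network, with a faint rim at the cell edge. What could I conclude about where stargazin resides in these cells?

A perinuclear, reticular network with a faint rim looks to me like endoplasmic reticulum plus a small surface pool. If I imagine reporting that as stargazin's distribution and being wrong, where did the error enter? Sequencing confirms the construct, untransfected cells establish that the signal is mCherry, and more cells establish reproducibility. None of these checks whether the fusion folds and travels like stargazin.

That gap matters at this site. Stargazin is a claudin-like, four-pass protein whose first extracellular loop forms part of a compact, disulfide-stabilised β-sheet domain, with a glycosylation site close to your insertion. You would be adding a barrel nearly as large as stargazin itself to a region that must fold in the ER lumen under quality control. Even a position that tolerates a short epitope may not tolerate that. Meanwhile mCherry can fold and fluoresce when its host has misfolded, so retained protein would remain visible. Stargazin normally reaches the plasma membrane well in heterologous cells, without needing AMPA receptors, so I think tag-induced retention is likely enough to explain most of this pattern.

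I also wonder about overexpression at 24 hours, which can load the ER, particularly in COS-7 cells, whose flatness makes the surface look faint. That could contribute, and comparing dim with bright cells would help, but it gives no reassurance that the insertion is harmless.

I would conclude only that this fusion is mostly intracellular, probably retained in the ER because of the insertion, and would not infer that stargazin normally resides there. Before scoring, I'd compare it at matched expression with immunostained untagged stargazin and a version carrying mCherry in the cytoplasmic tail, preserving the terminal PDZ-binding motif. I'd add an ER marker and assess surface delivery with anti-mCherry on unpermeabilised cells. I expect the comparison constructs to show much clearer plasma membrane localisation.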